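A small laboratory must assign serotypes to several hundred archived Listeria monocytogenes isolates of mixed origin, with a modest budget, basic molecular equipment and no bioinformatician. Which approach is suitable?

Use the Doumith multiplex PCR, which needs only a thermocycler, a gel tank and five primer pairs. It assigns most isolates correctly to IIa (1/2a, 3a), IIb (1/2b, 3b, 7), IIc (1/2c, 3c) or IVb (4b, 4d, 4e). The first serotype in each group is by far the commonest, but report the results as PCR serogroups.

Streak each stock for purity and confirm the species, for example by hly PCR, because the assay's prs control also detects other Listeria. Boiled colony lysates usually work well. Use 25 µL reactions with 35 cycles and annealing at 53 °C, then run a 2% gel. Include a reference strain for each serogroup and a water blank, and try about 20 isolates before scaling up with one aliquoted primer pool.

Reserve some money for outsourced sequencing, with analysis included, of odd profiles and those giving only prs. Animal and environmental isolates are especially likely to include atypical strains or lineages III and IV, which the scheme handles poorly. An IVb pattern with an extra 691 bp band is the recognised variant IVb-v1.

Treat IIb as provisional, since some 4b and 1/2a strains have lost or gained markers and reproducibly give that pattern. Sequence as many as you can afford, water and wildlife isolates first, asking for serotype inferred from core-genome relatedness. Report the rest as "PCR profile IIb, serotype unconfirmed".

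If exact serotypes are essential, screen by PCR and send the relevant isolates to a reference laboratory for full O and H agglutination, since antisera are costly and take practice. Sequencing everything is better only if you also need to trace sources or compare strains.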